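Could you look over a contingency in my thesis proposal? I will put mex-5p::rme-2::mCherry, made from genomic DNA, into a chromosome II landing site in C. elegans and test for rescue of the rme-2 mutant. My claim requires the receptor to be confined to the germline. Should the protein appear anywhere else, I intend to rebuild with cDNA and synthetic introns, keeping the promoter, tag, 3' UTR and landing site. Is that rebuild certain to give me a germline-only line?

Your rebuild replaces the native introns but keeps the promoter fragment and the insertion site, and either of those could be responsible for stray expression. It is the right thing to try first, but it is not certain to work.

The tissue to watch is the intestine, where single-copy, mex-5-driven genomic rme-2 can give signal. The cause is not established. Introns can hold enhancers and GATA factors drive gut genes, so putative GATA sites in the native introns are one candidate.

1. Find out whether you need the rebuild. Image whole animals of the genomic line beside untagged animals of the same age, with identical settings, in red and green. Gut granules autofluoresce, so the transgenic animals alone cannot tell you.
2. Compare gut cells well away from the gonad. A clear excess in red alone means the tag is there. If brightness and pattern match the controls, treat it as autofluorescence and report no detectable gut expression.
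3. If the signal is real, insert the cDNA version at the same chromosome II site. Moving it would leave you unable to tell which change mattered.
4. Image both versions and the untagged controls together, measuring the germline as well as the gut. Losing gut signal while the germline stays as bright implicates the native introns. If both fade, you may simply have a weaker transgene.
5. If gut signal persists, look to the promoter, other retained sequence, the insertion site or protein arriving from the germline. Fluorescence does not show where a protein was made, so look for transgene RNA in the intestine to help choose the next change.
6. Cross the new line into the mutant and score rescue again. Rescue by the genomic version does not vouch for its replacement.

Budget for a possible second redesign, and assign a germline site of action only when one line both rescues and lacks the gut signal.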